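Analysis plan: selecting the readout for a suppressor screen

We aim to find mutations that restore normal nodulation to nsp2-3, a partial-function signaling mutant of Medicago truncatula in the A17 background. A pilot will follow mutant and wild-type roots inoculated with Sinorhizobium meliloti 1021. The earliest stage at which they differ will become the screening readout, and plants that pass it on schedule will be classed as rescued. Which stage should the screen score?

The pilot's only inoculant is 1021, and this mutant's early timing depends on its bacterial partner. With 1021, nsp2-3 has only primordia, the precursors of nodules, at day 10, when A17 has young nodules. With Sinorhizobium medicae WSM419, it has no visible early lag, yet its day-18 nodules are short and mostly white instead of a nitrogen-fixing pink. A17 keeps the same schedule with both. A screen built on the proposed pilot could therefore select plants that merely respond faster to 1021.

The pilot will be revised as follows.

1. Inoculate five-day-old seedlings of both genotypes with each strain separately, at an optical density (OD600) of 0.1.
2. Record stage, primordium count and nodule count 4, 10 and 18 days later, adding nodule shape and color on the last date.
3. Tabulate the mutant's difference from wild type for each strain, marking differences that change with strain.

We will choose the main readout from defects present with both partners. Any plant selected solely for an earlier start with 1021 will be recorded as suppressing the delay with that strain.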